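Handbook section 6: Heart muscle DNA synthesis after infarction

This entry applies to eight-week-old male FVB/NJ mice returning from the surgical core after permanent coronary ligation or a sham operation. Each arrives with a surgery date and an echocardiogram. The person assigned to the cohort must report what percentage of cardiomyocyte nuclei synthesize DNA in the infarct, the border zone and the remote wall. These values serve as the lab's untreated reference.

1. **Inject 200 µg EdU intraperitoneally each day on days 12–15, and harvest on day 17.** This choice matters most. EdU tags only cells replicating soon after a dose, and cardiomyocytes peak well after the interstitium. First-week dosing lowers the result by about an order of magnitude or more.

2. **Recheck timing whenever the model changes.** The peak is approximate and thinly documented. For a new strain, sex, age, injury or treatment, stagger four-day windows over three weeks, holding dose and harvest delay fixed. Do not carry these dates over to neonates or reperfusion.

3. **Collect five sections, 500 µm apart, beginning at the ligature.** Several levels represent an uneven injury better than one.

4. **Apply a Tnnt2 intronic RNAscope probe, preferably 20 pairs, before EdU detection.** Its signal is nuclear. Sarcomeric antibodies and exonic probes stain cytoplasm, inviting false positives from neighboring cells.

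5. **Report 100 × double-positive nuclei / all probe-positive nuclei for each zone.** Pooling hides regional differences. Expect roughly 0.5% at the border and 2% in surviving infarct muscle.

6. **Count about 5,500 border and 1,300 infarct nuclei per heart.** Relative counting error is about 1/√k for k positives, so these totals give around 20%. Use mice as replicates, because sections from one heart are not independent.

7. **Inspect the controls.** Sham and remote cardiomyocytes should be nearly unlabeled, while interstitial labeling verifies the injections. When delivery is good but muscle near the injury is negative, examine the dates first. Likewise, a treatment difference at a single window may be a displaced peak.

8. **Describe the outcome as DNA synthesis.** Cardiomyocytes can copy DNA without dividing. To look for mitosis, co-stain for phospho-histone H3 and require condensed chromosomes, as speckled staining may reflect late G2. Expect to see very few, if any.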